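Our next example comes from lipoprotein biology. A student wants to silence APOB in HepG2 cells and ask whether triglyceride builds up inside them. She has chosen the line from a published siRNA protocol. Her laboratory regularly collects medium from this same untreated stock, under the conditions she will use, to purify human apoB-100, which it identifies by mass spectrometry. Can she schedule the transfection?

Yes, she can. Borrowing a line from a paper goes wrong when the cells barely express the target, leaving siRNA nothing to remove. If the paper were her only evidence, she would first look up the gene in control samples from unrelated RNA-seq studies. But notice where her laboratory gets its apoB. Her own cells secrete enough to purify, so expression is already established.

She should transfect two independent siRNAs alongside a non-targeting control, confirm that apoB protein falls, and see whether both siRNAs change cellular triglyceride in the same way.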